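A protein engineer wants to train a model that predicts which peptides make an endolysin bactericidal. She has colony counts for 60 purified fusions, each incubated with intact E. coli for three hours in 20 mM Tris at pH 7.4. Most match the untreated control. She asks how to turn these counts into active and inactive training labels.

Survivors equal control counts multiplied by a surviving fraction, which depends on protein, buffer, pH and time. Thus R = log10(control CFU/treated CFU) describes that whole combination. Zero in Tris at pH 7.4 can coexist with several logs elsewhere, so her model could merely learn which fusions tolerate Tris.

Before labeling, she should measure every fusion in Tris and HEPES, each at pH 7.4 and 8.0, at 0, 1, 3, 6 and 12 hours against healthy matched controls. Reproducible R ≥ 1 anywhere earns "conditionally active." How often labels change is unknown until she checks.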